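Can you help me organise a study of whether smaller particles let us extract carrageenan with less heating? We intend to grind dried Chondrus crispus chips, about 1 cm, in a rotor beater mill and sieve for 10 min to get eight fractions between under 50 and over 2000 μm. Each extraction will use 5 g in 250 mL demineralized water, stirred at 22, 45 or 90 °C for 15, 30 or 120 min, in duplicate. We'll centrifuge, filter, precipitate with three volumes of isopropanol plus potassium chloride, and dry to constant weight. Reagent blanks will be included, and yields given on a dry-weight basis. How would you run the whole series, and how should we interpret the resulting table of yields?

Run all 144 extractions in randomised order, as two complete replicate blocks, with stirring and processing held constant. Mill one mixed batch to give at least 90 g per fraction, plus spare. Subtract blanks and plot yield against time for each size and temperature. If fine fractions at 22 or 45 °C match coarse ones at 90 °C, grinding reduces the heating needed for that yield.

Sieving could sort components somewhat, but carrageenan makes up roughly half the seaweed and occurs throughout the thallus, so modest enrichment is unlikely to mimic a large temperature saving. Your 90 °C, 120 min runs also provide an approximate extractable total against which to compare each fraction.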